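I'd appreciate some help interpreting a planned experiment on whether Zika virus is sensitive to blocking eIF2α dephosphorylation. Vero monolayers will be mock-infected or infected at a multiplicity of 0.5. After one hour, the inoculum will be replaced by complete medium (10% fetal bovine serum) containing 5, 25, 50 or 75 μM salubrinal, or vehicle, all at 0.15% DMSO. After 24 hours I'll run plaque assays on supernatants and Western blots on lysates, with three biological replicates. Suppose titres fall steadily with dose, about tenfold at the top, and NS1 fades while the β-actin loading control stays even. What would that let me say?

My first thought is whether the top doses could simply be killing the cells. To explain a tenfold fall through cell loss alone, something like 90% of the productive cells would have to go, which would be obvious in the monolayer and in the protein recovered. Salubrinal at tens of micromolar is generally tolerated for a day in serum-containing medium, and I would not expect that degree of damage in Vero cells. A decline that begins at lower doses also argues against it, as does NS1 fading relative to actin, which indicates less viral protein in the cells that remain. Even actin is not itself a viability test if I load equal protein, so I would confirm with a cell count or viability assay on the treated mock wells.

I also wonder how specific the effect is. Sustained eIF2α phosphorylation slows translation generally, and long-lived actin would barely register that in 24 hours, whereas NS1 must all be newly made. But reduced translation is the expected consequence of blocking dephosphorylation, so this would be a way for the virus to be sensitive. It only prevents me from claiming that viral translation is selectively affected. DMSO is matched, and adding the drug after adsorption makes an effect on initial attachment unlikely.

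I would conclude that salubrinal dose-dependently reduces infectious Zika yield and viral protein accumulation in Vero cells, by about tenfold in titre at 75 μM, consistent with the virus being sensitive to blocked eIF2α dephosphorylation. I would blot the same lysates for phosphorylated and total eIF2α to confirm that the drug acted as intended. At this multiplicity, 24 hours can include some secondary spread, so I would describe an effect on overall virus production without assigning it to one step of the cycle.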